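On denaturing immunoblots of an M3 muscarinic receptor variant carrying a signal peptide and extracellular HA and CLIP tags in HEK293-derived cells, a Roche anti-HA antibody misses the predominant, mature, N-glycosylated form. It detects only a weaker, faster-migrating band, so relying on it overlooks most of the receptor.

The cause is unknown. Glycans might block the antibody, or the tag might be clipped off or otherwise modified during maturation.

For this construct, blot with an anti-SNAP antiserum that also recognizes CLIP, available from NEB. It detects both the mature band near 110 kDa and the faster band. It also detects co-expressed SNAP-tagged proteins, so check for overlap using cells expressing each construct alone.

Whether other proteins, anti-HA clones or cell lines share the problem isn't established. For any HA tag facing the cell exterior or the lumen of the secretory pathway, check before quantifying:

1. Prepare lysates from expressing and non-expressing cells. For this receptor, heating at 60–65 °C in reducing sample buffer is a workable preparation.
2. Blot identical samples with anti-HA and with an antibody to another part of the protein, such as CLIP. Count only bands absent from the non-expressing control.
3. If the bands and their proportions match, keep anti-HA. If anti-HA misses or under-reports a band, use the other antibody, or move the tag and repeat the check.

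One workable way to assign bands is to block N-glycosylation with 6 µM tunicamycin throughout induction and look for loss of the slower band. Use the antibody that detects both forms.

To estimate total receptor, first check with a dilution series that both bands give linear signals. If so, try (mature + immature) / loading signal, using background-subtracted values. Otherwise, use an independent readout. For this receptor, labeling intact cells with 10 nM CLIP-Lumi4Tb gives relative surface levels. Specific binding of the radioligand [3H]QNB, at about 15 nM, estimates binding-competent receptor in membranes.

Whether anti-HA staining, ELISA or immunoprecipitation also misses mature receptor isn't established, so compare those against an HA-independent readout too.

Anti-HA does detect the non-N-glycosylated receptor from tunicamycin-treated cells, and any specific band suffices to confirm expression. Proteins that never enter the secretory pathway have no equivalent mature form, so this problem is no reason to abandon anti-HA for them. When you need the amount of a protein with an extracellular or luminal HA tag, run the two-antibody comparison and keep anti-HA only if the patterns match.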